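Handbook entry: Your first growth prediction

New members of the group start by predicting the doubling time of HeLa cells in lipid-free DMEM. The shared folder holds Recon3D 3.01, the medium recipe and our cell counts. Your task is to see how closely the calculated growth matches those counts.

1. Shut sinks, demands and uptake of anything except medium ingredients and oxygen, because a default triglyceride sink supplies nonexistent food. Growth will vanish, as the placeholder acyl groups in phospholipids cannot be synthesised.
2. Bridge that gap with cytosolic palmitoyl-CoA + stearoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, which assumes equal shares.
3. Link Rtotal-CoA reversibly to Rtotal2-CoA and Rtotal3-CoA so that all three are available.
4. Check that every donor is producible, avoiding linoleate, which humans cannot make. Growth should return, with no ATP or carbon generated when uptake is closed.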